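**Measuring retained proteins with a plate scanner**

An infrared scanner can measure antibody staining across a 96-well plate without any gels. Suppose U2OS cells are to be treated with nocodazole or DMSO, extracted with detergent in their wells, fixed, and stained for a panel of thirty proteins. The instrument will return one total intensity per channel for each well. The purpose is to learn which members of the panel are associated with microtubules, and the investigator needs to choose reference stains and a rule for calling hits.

A whole-well intensity, like a blot band, adds together every structure that survives extraction. Calling hits only from reduced intensity will therefore miss a binder retained elsewhere. In extracted U2OS cells, nocodazole reduces tubulin yet increases dynein, dynactin, BICD2 and LIS1. This is known from extraction on dishes, and should be expected and checked for in wells.

1. Titrate the drug around 6 µM for one hour, with replicate DMSO wells. A few microtubules will persist.
2. Extract at 4°C for five minutes. A workable buffer contains 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol.
3. Fix and stain, with a histone in the second channel. Subtract background, divide each target signal by its histone signal, and compare drug with DMSO. Never divide by dynein, whose increase would make stable proteins appear to decline.
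4. Require a decrease in tubulin and EML4 or MAP4. If tubulin is unchanged, revisit dose and extraction. Measure the dynein subunit DYNC1LI1 as a test protein only, since using it as a positive control could make a good plate appear to fail.
5. Sort the panel by loss, carrying forward increases as well. Include unchanged candidates if dynein rises or stays flat.
6. Examine candidates under a microscope, with and without nocodazole, before and after extraction. This supplies the location that the scanner cannot resolve.

DYNC1LI1 moves to the nuclear envelope after nocodazole and remains there through extraction. Such movement probably underlies the group's increase, but the envelope's share relative to kinetochores, cortex and stalled cargo is unresolved. To locate a gain, quantify extracted coverslips from both treatments, including mitotic cells. Gain chiefly at nuclear rims supports envelope recruitment, while gain chiefly elsewhere supports other sites.

Call a hit when a protein declines with tubulin and is seen on microtubules. Send any suspected binder with a flat or higher reading to the microscope before removing it from the panel.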